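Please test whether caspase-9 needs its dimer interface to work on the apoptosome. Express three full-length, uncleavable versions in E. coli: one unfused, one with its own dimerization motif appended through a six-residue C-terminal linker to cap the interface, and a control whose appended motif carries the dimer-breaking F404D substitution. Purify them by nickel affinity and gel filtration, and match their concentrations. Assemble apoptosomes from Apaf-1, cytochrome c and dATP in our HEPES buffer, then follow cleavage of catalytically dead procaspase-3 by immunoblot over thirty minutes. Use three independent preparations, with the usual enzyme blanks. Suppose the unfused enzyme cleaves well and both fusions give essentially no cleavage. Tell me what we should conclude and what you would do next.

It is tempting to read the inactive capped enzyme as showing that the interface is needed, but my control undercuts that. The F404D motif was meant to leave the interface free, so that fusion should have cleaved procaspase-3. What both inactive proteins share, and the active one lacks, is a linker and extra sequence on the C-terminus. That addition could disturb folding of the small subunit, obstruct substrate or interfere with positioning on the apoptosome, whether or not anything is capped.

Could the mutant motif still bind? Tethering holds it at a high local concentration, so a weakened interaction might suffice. A charge in a hydrophobic contact should weaken binding, but how weak must it become before a tethered motif lets go? Its dissociation constant must exceed its local concentration, which could be millimolar. Failure to dimerize in dilute solution does not establish that. Moreover, a mutant dimer suffers the substitution twice, while this tail meets an undamaged interface. Both fusions may therefore be specifically capped, and the result does not demonstrate nonspecific damage.

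I will leave the interface requirement open and build a control whose motif is scrambled, preserving length, composition and linker but shifting the contact residues out of position. It will run alongside the three existing proteins at matched concentrations, with the same enzyme form, apoptosomes and HEPES buffer. Normal cleavage would show that an extension is tolerated and point to residual binding by F404D. That would support a need for this surface, though it would not reveal what binds there. Continued inhibition would call for a different scramble and the linker alone.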